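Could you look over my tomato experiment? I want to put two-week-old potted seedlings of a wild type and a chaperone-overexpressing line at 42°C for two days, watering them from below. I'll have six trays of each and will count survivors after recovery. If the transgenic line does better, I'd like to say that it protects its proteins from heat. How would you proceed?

First heat replicate wild-type trays at 65% relative humidity and near saturation, matching air temperature and logging humidity and leaf temperature. Choose a duration that kills only some. In hydroponic Zhonghua 11 rice, shoots dehydrate during prolonged heat despite submerged roots, so better survival can partly reflect saving water. Whether potted tomato behaves that way is not established. If your two groups survive differently, in either direction, compare both genotypes at both humidities and measure leaf water before crediting protein protection. If they survive equally, proceed at one controlled, recorded humidity.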